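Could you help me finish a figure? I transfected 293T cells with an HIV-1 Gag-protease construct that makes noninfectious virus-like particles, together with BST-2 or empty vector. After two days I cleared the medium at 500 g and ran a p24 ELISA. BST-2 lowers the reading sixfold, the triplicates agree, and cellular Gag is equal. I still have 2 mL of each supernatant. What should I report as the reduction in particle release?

Reporting "sixfold fewer particles" could understate the restriction severalfold. BST-2 tethers particles but need not hold back free p24, which your ELISA also detects. Most of your BST-2 signal may be free antigen, so sixfold in medium could mean roughly 20–40-fold in particles. Results differ between labs, so test your leftovers.

Save an aliquot of each supernatant, then spin equal volumes at 23,000 g for three hours. Assay input, pellet and remaining liquid, multiplying each concentration by its volume. Check that the two fractions add up to the input, since a lost pellet exaggerates restriction.

Your figure should show vector pellet p24 divided by BST-2 pellet p24, which tracks particle number if Gag per particle is comparable. Also calculate pellet/input for each condition. Your original ratio stands if those fractions are similar.

Confirm by immunoblot, diluting the vector pellet until the capsid bands match, and look for uncleaved Gag, which many ELISAs detect poorly. Until then, write "sixfold less supernatant p24" and call it a probable lower bound on the particle effect.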